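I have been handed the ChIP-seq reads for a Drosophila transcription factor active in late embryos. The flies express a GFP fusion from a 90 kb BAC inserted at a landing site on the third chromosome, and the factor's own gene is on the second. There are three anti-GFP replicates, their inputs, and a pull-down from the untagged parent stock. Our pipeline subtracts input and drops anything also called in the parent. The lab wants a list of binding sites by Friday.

Where will the BAC's reads go? They will align to its source on chromosome 2, neighboring genes included. Extra copies multiply both ChIP and input there, so subtraction leaves magnified background that can pass the threshold. The parent lacks those copies, and all three replicates share them, so neither protects me. On a short list, this stretch could supply a quarter of my calls or more.

I need the clone's full coordinates first. I'll compare its peak count with total peaks × 90 kb / mappable genome size, and with the 90 kb on either side. By default, every call inside gets set aside, however strong. Then I'll learn the motif from the rest and take back only peaks with a convincing match near a distinct summit, provided random peak-sized windows in the interval seldom match. Gene assignment waits until then.

The copy-number explanation is likely but untested, and I may lose real sites without motifs. If density and motif frequency look ordinary, flagging may do. Either way, I'll report the interval and each peak's fate.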